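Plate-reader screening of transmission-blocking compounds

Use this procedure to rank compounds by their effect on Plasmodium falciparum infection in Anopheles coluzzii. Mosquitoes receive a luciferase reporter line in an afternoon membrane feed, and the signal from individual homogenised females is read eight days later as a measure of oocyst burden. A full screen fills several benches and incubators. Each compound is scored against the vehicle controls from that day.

1. Darken all cups three hours before feeding. Darkness around the meal raises oocyst prevalence and load, so unequal lighting can create false hits.
2. Feed every cup under foil. Matching the hour and choosing engorged females is insufficient, because the effect occurs with similar meals.
3. Box all cups in darkness for about 18 hours, then resume 12:12 lighting. Nobody knows which stage matters most.
4. Compare dark and lit vehicle cups over several feeds. The evidence covers only one colony and parasite strain, so ours needs checking.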